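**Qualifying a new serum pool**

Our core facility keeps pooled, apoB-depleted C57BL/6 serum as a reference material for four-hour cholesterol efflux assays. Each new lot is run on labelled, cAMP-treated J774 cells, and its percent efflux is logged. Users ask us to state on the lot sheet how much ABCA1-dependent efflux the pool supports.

1. Assay the lot on stimulated and unstimulated cells, at least in triplicate, because most efflux to mouse serum bypasses ABCA1.
2. Record both blank-corrected totals and their difference, which approximates the ABCA1 component.
3. Anticipate roughly 1 percentage point, within 0-2, out of 10-12%. Specifications based on human serum could demand severalfold too much and reject good lots.
4. If the difference approaches zero, check that cAMP raises efflux to lipid-free apoA-I severalfold, since this confirms induction.
5. Revise the expected range from our own records, because it rests on one laboratory's experience.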